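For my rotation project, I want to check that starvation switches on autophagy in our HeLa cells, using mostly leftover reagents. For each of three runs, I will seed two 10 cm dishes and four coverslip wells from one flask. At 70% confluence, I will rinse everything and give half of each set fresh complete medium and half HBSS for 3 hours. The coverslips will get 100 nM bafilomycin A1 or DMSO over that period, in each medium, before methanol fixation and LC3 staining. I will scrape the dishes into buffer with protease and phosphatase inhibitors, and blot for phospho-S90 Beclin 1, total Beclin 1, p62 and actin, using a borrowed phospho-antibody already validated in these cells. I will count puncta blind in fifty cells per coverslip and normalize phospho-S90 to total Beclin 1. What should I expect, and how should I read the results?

If starvation works, we should see more LC3 puncta in HBSS, the most in HBSS with bafilomycin, a higher ratio of phospho-S90 to total Beclin 1, and probably somewhat less p62. The question is whether anything in the dishes or wells could produce that pattern falsely.

Bafilomycin blocks lysosomal degradation, but it can also dampen mTORC1 and so nudge fed cells toward autophagy. That would tend to shrink our starvation effect, and the drug never touches the dishes, so it cannot explain the phosphorylation. If the leftover stock has died, we will see puncta fail to accumulate. DMSO has its own matched wells. Methanol extracts much of the soluble LC3, which helps us count puncta, though it makes overall brightness a poor measure.

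HBSS removes serum along with amino acids, so we cannot say which loss matters, but our question is only about starvation. It can also loosen cells or drift acidic under CO2, which seems a modest risk over three hours and should show as rounding or detachment. Fresh complete medium actively suppresses autophagy, giving us the low baseline we want. HBSS also slows protein synthesis, so p62 could fall without faster degradation, or barely move in so short a time. We can therefore treat it as supporting evidence. The inhibitors and validated antibody give us little reason to doubt the phospho-signal.

We can go ahead as planned, treating the three runs as our replicates. For each, we subtract mean puncta per cell in DMSO from that in bafilomycin, within each medium. A consistently larger difference in HBSS means starvation increased autophagic flux, and a rise in phospho-S90 supports activation upstream, even if p62 stays flat. More puncta in HBSS without that larger difference would leave induction unproven.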